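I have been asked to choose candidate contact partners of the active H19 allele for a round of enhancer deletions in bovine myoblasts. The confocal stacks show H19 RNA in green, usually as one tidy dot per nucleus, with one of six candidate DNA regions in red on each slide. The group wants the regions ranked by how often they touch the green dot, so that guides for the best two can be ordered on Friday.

RNA can collect in one compact dot far from its gene, so this ranking could send us deleting regions that merely neighbour released transcript. Before anyone orders guides, I need RNA–DNA FISH in these myoblasts. I'll secure the RNA signal with tyramide, denature, probe the H19 locus in another colour, and measure each dot's 3D distance to the nearer allele. If dots consistently fall within a resolution-based cutoff, around 1 µm, I'll score contacts from the tagged allele's DNA signal. Otherwise I need another allele tag. Today's stacks rank only proximity to H19 RNA.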